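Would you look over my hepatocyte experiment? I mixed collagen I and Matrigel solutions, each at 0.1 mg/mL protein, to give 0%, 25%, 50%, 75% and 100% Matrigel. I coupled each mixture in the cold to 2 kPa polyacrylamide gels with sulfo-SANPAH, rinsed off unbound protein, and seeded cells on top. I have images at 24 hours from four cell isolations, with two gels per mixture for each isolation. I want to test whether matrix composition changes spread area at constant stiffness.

You can analyse this as an ordinary composition series at constant substrate stiffness. Collagen–Matrigel ratios become entangled with mechanics when the proteins themselves form the gel. Mixing by volume then dilutes both load-bearing networks, and blends with half to three-quarters Matrigel can be softer than either pure gel. Your proteins are a thin, rinsed coating, and the polyacrylamide bears the load. Changing the coating ratio does not dilute that network, so every condition remains at about 2 kPa.

1. Code the image files so that whoever outlines the cells cannot see the condition. Set exclusion rules in advance for dead cells, touching cells and cells cut off by the image edge.

2. Segment all images with the same settings, and inspect a random selection of outlines from each condition.

3. Calculate the median spread area for each gel, then average the two gels for each mixture within an isolation. This gives four biological replicates per mixture. Individual cells are not independent replicates.

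4. Plot area against Matrigel percentage, joining points from the same isolation so that you can see whether the response is consistent.

5. Fit an analysis of variance with mixture as a five-level factor and isolation as a block. Inspect the residuals, and log-transform area if the scatter grows with the mean.

6. Compare each mixture with pure collagen using Dunnett's test, and report the differences with 95% confidence intervals. With four isolations, small effects may remain uncertain.

7. Report attached cells per field alongside area, because a coating can influence which cells stay attached as well as how far they spread.

You can then describe any difference as an effect of the applied coating mixture on 2 kPa substrates. State the ratios as those of the coating solutions, since proteins need not couple with equal efficiency. No stiffness correction or rheology of the protein mixtures is needed.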